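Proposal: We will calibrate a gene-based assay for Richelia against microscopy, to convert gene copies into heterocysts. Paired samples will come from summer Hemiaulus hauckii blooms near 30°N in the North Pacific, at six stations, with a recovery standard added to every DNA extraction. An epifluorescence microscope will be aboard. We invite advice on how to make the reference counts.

Review: Extraction losses would ordinarily be the first criticism, but the recovery standard accounts for them. The reference needs more thought, because a method that responds to only one presentation of its target silently omits the others. Protein chemists meet this with detergent agarose gels, which retain resistant aggregates and show small assemblies poorly, so that unlike samples appear the same.

The default here would be to count orange trichomes on filters. DNA would be extracted from symbionts of any colour, while the microscopist would record only some. Copies per heterocyst would be overestimated, or a sound assay blamed for false positives.

In this host and region, Richelia can be red-fluorescing and invisible on filters even at over 99% prevalence. The applicants should therefore count only the hosts of this association on filters, from known volumes. They should tow gently at each station, count living cells on glass and crush them slightly, identifying symbionts as trichomes with terminal heterocysts regardless of colour. The reference value is host concentration multiplied by the proportion occupied and the mean heterocysts per occupied cell, with both ratios measured locally.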